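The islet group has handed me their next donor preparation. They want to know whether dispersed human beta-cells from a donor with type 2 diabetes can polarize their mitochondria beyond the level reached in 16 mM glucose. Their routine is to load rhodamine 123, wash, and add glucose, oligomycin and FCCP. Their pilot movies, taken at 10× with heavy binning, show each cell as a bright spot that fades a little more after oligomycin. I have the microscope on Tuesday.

I cannot use the pilot's oligomycin step. Each spot blends cytosol with mitochondria that supply ten or more times as much light. If oligomycin dims those mitochondria by just 5%, the spot could fade as though half its cytosolic dye had been taken up. No rescaling will separate those explanations, and neither will repeats or a good FCCP rise.

That dimming is established only in insulinoma cells, and diabetic beta-cells can truly hyperpolarize further. Tuesday's recording must therefore be able to show either effect, or both.

I will load at 10 µg/mL for 30 minutes at 37°C and wash. I need the 60×, NA 1.4 lens, with pixels near 0.2 µm, so that the nucleus can serve as my sample of cytosolic dye. The order stays baseline, glucose, oligomycin and 1 µM FCCP.

Afterward I will tune a spatial high-pass filter to keep the mitochondria and discard the haze. Projecting the maximum of that series over time will map everywhere they have been. My nuclear regions must avoid all of it, since even one bright intruder could bring the problem back.

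For the actual readings, I will return to the unfiltered images, remove background, and express each nucleus relative to its baseline. It must brighten in FCCP. Beside it I will plot the filtered mitochondrial signal and the whole cell. If those two sink while the nucleus holds level, I have no evidence of extra polarization. That would suggest a potential already near maximum, without showing that ATP synthesis is absent. If the nucleus sinks too, I have support for a real response.

I will not rank donors by these amplitudes, which depend on mitochondrial content and initial potential. I will ask for spare coverslips so that I can confirm the answer with calibrated, nonquenching TMRM and a plasma membrane potential indicator.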